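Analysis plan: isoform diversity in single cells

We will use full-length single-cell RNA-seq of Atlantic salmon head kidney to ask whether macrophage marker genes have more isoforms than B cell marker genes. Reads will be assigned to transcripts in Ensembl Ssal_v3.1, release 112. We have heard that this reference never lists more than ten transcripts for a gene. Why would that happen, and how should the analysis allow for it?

The usual comparison of mean transcript counts takes every ten as exact, which builds an apparent biological limit into the result. The counts do stop at ten in this release, but the reason is unsettled. The pipeline may cap the transcripts it retains. Sparse transcript evidence or stringent quality filters could also be responsible. None of these would show that a gene produces only ten isoforms, and assigning single-cell reads to the same reference carries its limit along.

We will tabulate transcripts per gene in the unfiltered GTF, search the pipeline documentation for a limit, and see whether RefSeq lists more for the genes at ten.

Both marker sets will pass identical filters. Our first comparison will be a Wilcoxon test with labels permuted within expression strata and genes at ten tied in the highest rank. A rerun without them will show whether the conclusion rests on them, although exclusion has not been shown to reduce bias.

Whatever the cause, figures will retain these genes as "10 or more" and give their fraction in each marker set.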